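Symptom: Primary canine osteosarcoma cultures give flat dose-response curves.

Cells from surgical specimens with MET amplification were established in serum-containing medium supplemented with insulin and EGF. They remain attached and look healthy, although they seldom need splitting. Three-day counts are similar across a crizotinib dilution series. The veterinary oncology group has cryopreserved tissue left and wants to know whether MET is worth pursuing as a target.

Replate from the preserved tissue with hepatocyte growth factor (HGF) present from day one. Start at 250 ng/mL, using a preparation active on dog cells, and carry a smaller unsupplemented culture alongside. Extra MET receptors may still require ligand despite serum, insulin and EGF. A flat curve may simply mean that nothing was proliferating.

Count cells at the start and after three days in vehicle, HGF alone, 500 nM crizotinib alone, or both agents. Include a non-amplified line. Express growth as log2(final count/starting count), and judge each drug well against vehicle with the same HGF dose. A stalled control cannot establish resistance. Growth that appears with HGF and disappears with drug supports ligand dependence, especially if phospho-MET follows the same pattern.

Verify by qPCR that early passages retain the tumor's amplification, then freeze stocks and reduce HGF as far as growth and copy number allow.

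This advice rests on sparse mouse evidence, and laboratories disagree, so test it in each canine culture. Omit HGF from lines that prove independent of it, since it may blunt inhibition.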